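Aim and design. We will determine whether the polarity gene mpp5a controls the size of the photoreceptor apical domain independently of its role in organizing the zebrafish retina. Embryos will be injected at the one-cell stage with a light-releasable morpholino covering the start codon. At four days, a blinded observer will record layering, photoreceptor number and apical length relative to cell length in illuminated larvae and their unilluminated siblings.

The primary group will be illuminated at 30 hours post fertilization, about 22 hours before differentiation begins. Previously made protein can outlast morpholino release by nearly a day, so illumination at 42 hours or later could hide a real requirement. As support for this interval is limited, we will first screen 24, 30, 36 and 42 hours and adjust to the latest time giving a clear defect in a layered retina. Unchanged apical length will count as a negative result only if staining shows protein loss at 52 hours.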